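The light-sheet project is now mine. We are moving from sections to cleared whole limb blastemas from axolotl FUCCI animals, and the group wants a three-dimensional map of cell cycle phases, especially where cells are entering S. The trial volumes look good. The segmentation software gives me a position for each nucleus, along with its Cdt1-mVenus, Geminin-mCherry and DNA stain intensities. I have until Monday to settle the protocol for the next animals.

My main problem is the nuclei with both reporters. The usual rule puts them all at G1/S, but the axolotl Cdt1 probe comes back before division and stays through mitosis. A patch of cells preparing to divide could therefore appear on my map as a center of S entry. In the trial volumes, I can only call these "G1/S or G2/M."

For the new animals, I need a record of recent replication.

1. I will supply EdU over a long period, right up to fixation. A quick pulse is no use, because one group has not detectably started replicating and the other has finished.
2. I need that period to outlast G2 plus M, yet end before labeled daughters reach G1/S. Spinal cord needs about nine hours for G2 plus M, but limb may differ, so I will pilot 12 and 24 hours.
3. I will confirm that EdU detection reaches the blastema's center and that both reporters survive processing. Poor penetration would mimic unlabeled cells.
4. I will mark mitoses by condensed chromatin first. Of the rest, mVenus alone means G0/G1 and mCherry alone means S/G2. Dark nuclei stay unassigned, and if there are many I will look for silencing or signal loss.
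5. I will map double positives without EdU as G1/S and those with it as G2/M. Each region's G1/S fraction is its double-positive fraction multiplied by the EdU-negative share of that class.
6. I will accept a duration when mitoses and most mCherry-only nuclei are labeled and hardly any mVenus-only nuclei are. Unlabeled mitoses mean I extend it, while widespread mVenus-only labeling means I cut it.

Findings elsewhere are mixed and I have no established split for limb, so I should also follow live blastema cells through a full cycle to check the color order. Any claim about synchrony will need a time course.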